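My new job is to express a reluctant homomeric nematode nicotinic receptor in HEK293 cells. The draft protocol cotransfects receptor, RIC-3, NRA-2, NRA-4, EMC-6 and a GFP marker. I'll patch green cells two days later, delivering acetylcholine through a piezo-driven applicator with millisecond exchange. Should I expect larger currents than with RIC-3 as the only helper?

Fast desensitisation would normally be the fear, but millisecond application should catch the peak.

The weak point is the assumption that more assistance means more product. Components sharing a job can hamper one another when oversupplied, so their separate effects needn't predict their joint one.

In oocytes, these three extra helpers can each rescue a silent receptor, yet give little current together, probably through faulty assembly or possibly through competition for translation. I can only suspect the same of mammalian cells. Still, my currents could be no larger, or even smaller, and I'd be wrong to infer that none of the three is useful.

To settle it, I'll transfect receptor plus RIC-3 with no addition, with NRA-2 only, with NRA-4 only, with EMC-6 only, and with all three. I'll hold receptor DNA constant, balance the total with a plasmid expressing an unrelated protein, and patch the groups on the same days. Interference should show as a pool that trails a single addition. After a repeat transfection, I'll use the best single helper with RIC-3 unless a combination clearly surpasses it.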